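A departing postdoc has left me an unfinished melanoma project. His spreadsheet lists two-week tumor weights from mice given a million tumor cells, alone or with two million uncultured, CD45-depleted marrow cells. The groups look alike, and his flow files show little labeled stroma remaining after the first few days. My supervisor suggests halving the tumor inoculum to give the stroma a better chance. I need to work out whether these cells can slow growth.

Fresh marrow stroma can suppress a tumor less as its dose goes up. An effect can be plain at 0.1 stromal cells per tumor cell, faint at 1, and gone at 2. The spreadsheet therefore tells me only about an unpromising ratio, and halving the tumor cells would push it to 4. Poor persistence does not justify more stroma either, since an early action could still leave tumors smaller weeks later.

I will start by cutting the stroma twentyfold, to 100,000 cells, while retaining his preparation and his million tumor cells. That dose against melanoma alone is my main question. Because this pattern has little independent support and other groups get mixed outcomes, I will check the whole curve at 0, 0.1, 1, and 2. An extra arm at 0.03 would tell me whether still less works better. I will budget about twelve mice per arm and collect tumor weights at two weeks.

I also need to know whether any added cell would do, so one arm gets 100,000 cells from the CD45-positive fraction. Whichever stromal ratio performs best must then hold up with a new isolation and new mice.

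Only then will I sort. I will compare CD31-positive with CD31-negative cells and split the latter by CD105, with the double-negative fraction as my leading candidate.

Last comes the host response. I will count Ly6G-positive cells in tumors and test whether depleting them removes the suppression. Both stromal and tumor-only mice need depleted and isotype-treated groups, because depletion alone can reduce tumor size.

My write-up will tie any null to its doses. It will also note that, with the tumor inoculum fixed, I cannot tell whether the ratio or the absolute stromal number matters.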